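Paired pipette recordings are meant to count connections between neurons. In rat hippocampal slices they can find far fewer than voltage imaging does, possibly because nucleotides escaping from the pipettes suppress transmission. Testing more pairs would only make the low estimate more precise.

Recordings from degenerating mouse retina can guide the design of a filter to remove its spontaneous rhythm. Urethane anaesthesia somehow slows that rhythm, so the filter ends up tuned too low. In each case, a later calculation inherits a change caused by the recording conditions.

**Exercise**

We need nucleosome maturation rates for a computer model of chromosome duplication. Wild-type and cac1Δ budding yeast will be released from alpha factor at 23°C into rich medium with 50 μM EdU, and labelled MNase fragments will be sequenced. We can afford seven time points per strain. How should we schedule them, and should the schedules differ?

**Solution**

Choosing times assumes that labelling leaves the cells' own timetable alone. Where an aid to observation acts on living material, the rates obtained belong to the treated system.

EdU stands where the pipette solution and urethane stood, and our model would inherit the error as the filter does. Although wild type tolerates this dose, cac1Δ can respond with checkpoint activation and a severely hindered S phase. The cause is unknown. The model would assign slow replication to a mutant whose timing is ordinarily near normal, and later sampling would still collect stressed cells.

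Change the label first. Grow both strains in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, transfer to light medium during arrest, and release without EdU. Isolate replicated heavy-light nucleosomal DNA on CsCl gradients. Start with one schedule for both, at about 33, 38, 43, 48, 54, 60 and 80 minutes. Adjust it to your strains' replication timing, and check that early reads spread similarly from origins before fitting any rates.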